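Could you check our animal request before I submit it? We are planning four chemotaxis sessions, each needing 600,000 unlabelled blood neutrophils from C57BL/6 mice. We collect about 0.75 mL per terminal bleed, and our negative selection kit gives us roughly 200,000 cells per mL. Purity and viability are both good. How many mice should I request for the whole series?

Most people would divide by the present yield and request sixteen mice. That builds in a loss you may be able to avoid. Mouse neutrophils often have platelets attached, and the kit probably discards these aggregates. Slow spins remove only free platelets, so deplete platelets in the donors before bleeding. Yield may double or triple, but the evidence is thin, so request a pilot first.

With ethics approval, inject anti-GPIbα at about 2 µg/g intravenously, several hours to a day ahead, and give controls an isotype antibody. Confirm a platelet fall of over 90% using CD41, and handle the mice gently because they bleed easily.

Count neutrophils before and after selection. Adopt depletion if the fraction recovered rises while purity, viability, CD62L, CD11b and migration stay comparable.

Then calculate donors per session as cells needed ÷ (measured yield per mL × mL per mouse), rounding up. If your yield doubled, 600,000 ÷ (400,000 × 0.75) would mean two mice per session, or eight overall, plus the pilot animals.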